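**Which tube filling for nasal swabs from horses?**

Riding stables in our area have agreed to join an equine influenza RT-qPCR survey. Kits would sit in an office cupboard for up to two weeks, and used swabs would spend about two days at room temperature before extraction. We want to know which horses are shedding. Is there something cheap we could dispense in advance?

Try 1 mL of water with 0.4 mg/mL proteinase K. The enzyme stays active beyond two weeks at room temperature, and prefilling avoids reopening unheated tubes. SARS-CoV-2 RNA in spiked nasal fluid keeps three days in this liquid.

Heat tubes closed under containment (37°C, then 75°C, 30 minutes each) before extraction, treating them as infectious until inactivation is locally confirmed.

Preservation is unestablished for equine swabs or aged enzyme, so compare one positive at zero and three days in two-week-old tubes. Cq will probably match. Shorten transport if it rises, and otherwise distribute the kits.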